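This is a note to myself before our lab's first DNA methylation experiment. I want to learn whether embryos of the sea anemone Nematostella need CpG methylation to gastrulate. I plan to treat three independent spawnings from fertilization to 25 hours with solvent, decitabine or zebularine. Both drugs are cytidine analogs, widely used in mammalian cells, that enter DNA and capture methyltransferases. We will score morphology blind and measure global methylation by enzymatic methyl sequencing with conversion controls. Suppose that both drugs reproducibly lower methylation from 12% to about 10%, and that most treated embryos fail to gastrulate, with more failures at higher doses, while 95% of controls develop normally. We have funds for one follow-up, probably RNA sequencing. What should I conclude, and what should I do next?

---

Your result would show that the drugs disrupt gastrulation, since blind scoring, three spawnings and healthy controls make bias or a bad batch unlikely. Whether methylation loss is responsible depends on what happens to the drugs along the way.

Each analog enters DNA during the rapid cleavage divisions. A methyltransferase attacks it and becomes stuck. The embryo now has less free enzyme, but it also has proteins attached to its DNA, obstructing the next round of replication. Those lesions can stall divisions or kill cells, either of which could prevent gastrulation. Meanwhile, about five sixths of the methylation remains.

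Does agreement between two drugs help? It argues against a quirk of either compound, but both trap the enzyme, so they share this source of damage. The dose response doesn't help either, because more drug means more lesions as well as less methylation. Could the small average drop conceal a severe loss at crucial genes or in a few cells? It could, so the hypothesis survives, although I think toxicity is the likelier explanation for such a large defect after such a small change.

RNA sequencing would compare arrested, possibly damaged embryos with normal gastrulae. You would get many differences under either explanation, and even a damage signature wouldn't tell you whether methylation is also needed.

What separates the explanations is removing methylation without trapping enzyme on DNA. Morpholino injection into eggs is established in Nematostella, and blocking DNMT1 translation would reach maternal as well as zygotic messages. Maternal protein could persist, however, so the result is only interpretable if methylation has actually fallen by the time gastrulation begins.

Leave the requirement for methylation unresolved for now, and spend the follow-up on that knockdown with control-injected siblings, scoring gastrulation and measuring methylation at its onset. Failure would support a requirement, though not prove it. If embryos gastrulate with methylation well below 10%, which is my cautious bet, the drugs' modest demethylation does not explain their effect.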